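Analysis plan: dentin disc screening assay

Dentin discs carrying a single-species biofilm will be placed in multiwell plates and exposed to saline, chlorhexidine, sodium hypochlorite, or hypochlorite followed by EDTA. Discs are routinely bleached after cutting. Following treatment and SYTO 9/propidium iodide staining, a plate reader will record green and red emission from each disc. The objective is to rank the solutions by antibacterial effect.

Rank the solutions by colony counts from parallel discs, and remove bleaching from disc preparation. Hypochlorite can leave dentin staining red with no bacteria present, especially when EDTA adds to the erosion. A plate reader sums matrix and bacterial light, so red/(red + green) may favor whichever solution damages the disc most.

Discs will instead be cut under saline, cleared of smear layer with the shortest effective sonic exposure to 17% EDTA, and washed in ultrapure water. Every arm, including an untreated one, will contain uninoculated discs that receive identical handling, staining and gain settings. Saline blanks cannot substitute because their collagen is intact, and neutralizing with thiosulfate does not undo the damage.

We will report both channels for inoculated and uninoculated discs side by side. No standard correction is available, and support for the effect is limited and largely descriptive. If treated blanks are redder than untreated blanks, that arm's ratio will be labeled confounded, since this instrument cannot resolve cells from matrix. Culture is unaffected and will decide any disagreement in rank.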